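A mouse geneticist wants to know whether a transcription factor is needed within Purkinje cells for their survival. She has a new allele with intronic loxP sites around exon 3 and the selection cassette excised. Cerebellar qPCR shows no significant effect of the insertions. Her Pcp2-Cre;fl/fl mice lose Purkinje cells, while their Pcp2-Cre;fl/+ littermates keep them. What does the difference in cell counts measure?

Build each count from its causes. Let W be the wild-type count, C the loss from the driver, H the loss from carrying two engineered alleles in every cell, and D the further loss from local deletion. Assume, for simplicity, that losses add and one normal copy suffices:

- fl/+ = W
- Cre;fl/+ = W − C
- fl/fl = W − H
- Cre;fl/fl = W − C − H − D

Her comparison yields H + D, so D could be zero. Nothing she has checked eliminates H. Intronic insertions can disturb regulation or RNA processing without a cassette, and a qPCR amplicon can persist when almost no protein is made. How often this happens is uncertain, so H must be measured.

Counting all four genotypes at one age gives:

**D = (fl/fl − Cre;fl/fl) − (fl/+ − Cre;fl/+)**

She should also stain Cre-negative homozygotes for protein before the cells die. Normal protein, negligible H and positive D support a requirement in the recombined lineage. If H explains the whole loss, the allele is constitutively impaired and the site of action remains unknown.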